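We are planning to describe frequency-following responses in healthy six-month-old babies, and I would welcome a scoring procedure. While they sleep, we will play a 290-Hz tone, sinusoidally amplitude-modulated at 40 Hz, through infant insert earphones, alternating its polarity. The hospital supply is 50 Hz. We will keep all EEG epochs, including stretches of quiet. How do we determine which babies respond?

Your modulation puts sound at 250 and 330 Hz as well as 290 Hz, and the lower of those sidebands lands on the fifth harmonic of your supply. Drop 250 Hz and commit now to testing both 290 and 330 Hz. Following at either is a frequency-following response, whereas the 40-Hz envelope belongs in a separate analysis.

The second target matters because healthy adults occasionally pass at the upper sideband without passing at the carrier. A carrier-only test calls them non-responders. This is known only from scant evidence with a fixed-polarity 220-Hz tone, so keep a count of sideband-only passes to learn whether it extends to your babies and stimulus. The sideband is detected less often in adults, so it should not displace the carrier.

Start by forming a time-domain average for each polarity. Take their difference, because their sum cancels both carrier and sidebands, and compute its spectrum.

Next, apply an identical test to every baby. One workable choice is to subtract the resting power spectrum and use permutation to compare each bin with the mean of all the others. A target passes if a significant peak lies within ±2 Hz of it.

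Before accepting those passes, feed separate, matched quiet epochs through the full procedure, counting a hit at either frequency. Noise now has two ways to succeed, so tighten the criterion if hits exceed the false-positive rate you intend. Make a recording with the earphone tube clamped as well. Stimulus leakage contains the sidebands, and anything still peaking cannot be credited to the brain.

When neither target passes, examine the noise and the number of usable trials, then write "not detected." That does not establish a hearing problem. When either passes and clears both controls, list the baby as responding and give the frequency.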